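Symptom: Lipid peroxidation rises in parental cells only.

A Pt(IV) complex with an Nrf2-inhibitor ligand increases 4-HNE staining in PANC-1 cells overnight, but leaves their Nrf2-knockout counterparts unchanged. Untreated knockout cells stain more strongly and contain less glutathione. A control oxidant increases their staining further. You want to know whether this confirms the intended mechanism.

Possible cause: The knockout may reduce the complex too slowly to free its payloads, even with a raised baseline and a working control. Low glutathione doesn't prove this, as protein cysteines can drive reduction.

Action: Include free cisplatin, which bypasses that step. In each genotype, at several times, measure uptake as total platinum and release as DNA-bound platinum divided by total platinum.

Interpretation: Lower release at equal uptake signals impaired activation. Infer target dependence only when both are comparable. Experience differs among laboratories, so confirm this in your cells.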